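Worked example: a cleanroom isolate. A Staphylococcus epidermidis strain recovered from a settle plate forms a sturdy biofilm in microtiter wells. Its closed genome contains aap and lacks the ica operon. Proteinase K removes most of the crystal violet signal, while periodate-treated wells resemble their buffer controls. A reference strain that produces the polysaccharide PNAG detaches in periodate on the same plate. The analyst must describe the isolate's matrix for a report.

Report the biofilm as protein-dependent and PNAG-independent, using the measurements already made. Subtract the blank from each absorbance, calculate removal as 100 × (1 − treated/control) against the appropriate buffer, and present both treatments with their replicate variation.

The same pattern needs more care when a strain might make PNAG. Periodate can leave a PNAG-dependent biofilm attached despite removing the reference, and protease sensitivity does not settle the matter because one matrix can require both materials. Experience differs among laboratories, with some observing no such resistance. Anyone typing potential producers should check by running periodate beside the PNAG-cleaving enzyme dispersin B (20 µg/ml for 30 minutes at 30°C).

Here, however, the closed genome has no ica operon, which encodes the machinery for PNAG synthesis. There is no PNAG for periodate to overlook, and an additional digestion is unnecessary. The protease result establishes that protein holds the film together, so the ordinary reading is correct. Cite the genome alongside the detachment data, and leave the responsible protein unnamed, since proteinase K digests many different proteins.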